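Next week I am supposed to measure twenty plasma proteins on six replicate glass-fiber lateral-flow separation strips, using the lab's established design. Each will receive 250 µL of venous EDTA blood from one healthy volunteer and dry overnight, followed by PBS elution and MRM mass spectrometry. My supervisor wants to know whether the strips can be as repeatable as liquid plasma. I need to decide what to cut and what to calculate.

I mustn't treat the pale zone as uniform. On this design, its first 5 mm yields nearly double the protein per area of the next 15 mm, so position matters as well as size. I'll take one 1.5 × 1.7 cm piece, about 5 to 20 mm from the red-cell edge.

Whole strips will still read high or low. Normalizing more than halves that variation for well-measured proteins, to roughly the liquid-plasma level. So I'll assay total protein in each eluate and multiply every response by the six-strip mean total divided by that strip's total.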